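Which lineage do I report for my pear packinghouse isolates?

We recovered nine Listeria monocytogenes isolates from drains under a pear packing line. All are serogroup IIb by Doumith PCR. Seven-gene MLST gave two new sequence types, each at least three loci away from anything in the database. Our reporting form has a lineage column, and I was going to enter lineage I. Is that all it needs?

Best answer: Enter "lineage unconfirmed (I or III possible)" for now. Some lineage III strains carry ORF2819, the IIb marker, and lineage III can be common in fruit packinghouses. IIb still usually means lineage I, but new types without close relatives need checking, and another PCR would only detect the same gene.

Concatenate your seven MLST sequences, align them with references from all four lineages, and build a neighbor-joining tree. Report the lineage each type clearly clusters with, even if the serogroup disagrees. If support is weak or loci conflict, sequence the genome.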